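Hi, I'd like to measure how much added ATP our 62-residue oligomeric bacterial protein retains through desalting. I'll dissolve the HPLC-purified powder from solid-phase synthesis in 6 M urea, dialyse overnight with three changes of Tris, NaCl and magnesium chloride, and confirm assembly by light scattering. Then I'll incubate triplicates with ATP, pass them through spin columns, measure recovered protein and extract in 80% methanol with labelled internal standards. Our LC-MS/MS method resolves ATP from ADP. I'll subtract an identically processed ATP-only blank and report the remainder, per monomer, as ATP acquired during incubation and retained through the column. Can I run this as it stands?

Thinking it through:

What must be true for the remainder to mean newly acquired ATP? The protein has to start without any. A protein purified from cells can bring nucleotide along, and an ATP-only blank would miss it. Could that happen here? I see no route. This chain was made chemically, purified by HPLC and refolded in defined buffer. It first meets ATP in your incubation.

Could the synthesis leave something else that matters? Residual trifluoroacetate is the obvious candidate, but three buffer changes should remove most of it, along with the urea. Might urea carbamylate the protein? That is favoured by heat and long exposure, so I expect little from dissolving and then dialysing. Could refolding fail? It could, but you check assembly before adding ATP.

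What about free ATP slipping through the column? The identically processed blank estimates that. Protein lost on the resin is covered too, because you divide by what you recover. Does the extraction bias the count? I expect 80% methanol to release noncovalently held nucleotide, and the labelled standards correct for ion suppression and losses after they are added.

Could hydrolysis fool me? Your method separates ATP from ADP, so hydrolysed nucleotide will not be counted as ATP. What if bound ATP comes off during the spin? Some may. That would matter if you were claiming equilibrium occupancy or an affinity. You are claiming only what stays with the protein through the column, and that is what the experiment measures. Even a value near zero would answer that question.

I am fairly confident that the design supports your wording. Yes, run it as it stands, and report the blank-subtracted ATP per recovered monomer.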